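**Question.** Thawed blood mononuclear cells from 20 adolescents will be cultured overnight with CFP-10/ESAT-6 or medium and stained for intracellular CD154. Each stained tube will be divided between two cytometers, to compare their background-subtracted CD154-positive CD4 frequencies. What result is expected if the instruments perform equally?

**Model answer.** Subtracting a high background leaves noise and non-specific activation, and this readout can overcount tuberculosis sensitisation. The cause is unresolved and reports are mixed, so anyone classifying donors should check it locally and use cytokines, with significance and fold criteria.

That error, however, requires interpreting the signal as sensitisation. Here nobody is classified, and both instruments sample the same stained suspension. Whatever induced CD154, it is equally present in both portions.

The frequencies should agree within counting error, with no systematic offset. Run the comparison as planned, plotting each pair's difference against its mean.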